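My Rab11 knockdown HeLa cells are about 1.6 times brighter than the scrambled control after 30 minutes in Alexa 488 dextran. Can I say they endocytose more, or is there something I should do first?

Not yet. You can say they accumulate more dextran, but a 30 minute signal reflects uptake minus whatever has been returned to the medium. Rab11 regulates recycling, so my first guess is that your cells retain more. A short uptake time course and a chase will separate the two.

For entry, pulse with 1 to 2 mg/mL dextran in prewarmed medium for 1, 2, 5, 10 and 30 minutes, timing the short pulses individually. Stop with several ice-cold PBS/BSA washes and subtract an on-ice control for each condition. Some cells return fluid quickly enough to affect even a 5 minute pulse, so check how long uptake stays linear in yours. A steeper slope in that early range supports faster endocytosis, while curves that start together and separate later point to retention.

For exit, load for 10 minutes, wash, and chase in warm dextran-free medium for 0, 1, 2, 5, 15 and 30 minutes. Express each condition as a fraction of its own starting signal. Slower loss in the knockdown indicates reduced efflux, although some dextran will stay in both because it moves on to lysosomes. Run fluorescent transferrin alongside (about 10 to 25 µg/mL after 30 minutes without serum, chased with excess unlabelled transferrin) to check that recycling is impaired.

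Check cell size too, which your existing data may already show. Rab11 depletion can disrupt cytokinesis, and larger or binucleate cells hold more dextran. Compare cells of similar area or forward scatter, and match confluence on the day. Alexa 488 is essentially insensitive to endosomal pH, so altered acidification is not a concern.

Before attributing the effect to Rab11, confirm knockdown by western blot and reproduce it with a second siRNA or a resistant rescue construct, across three independent transfections. HeLa cells express both Rab11a and Rab11b, so check which you are targeting.

If early uptake is higher after accounting for size, you can claim increased fluid-phase endocytosis. If the results remain ambiguous, "Rab11 knockdown increased dextran accumulation 1.6-fold at 30 minutes" is the wording to use.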